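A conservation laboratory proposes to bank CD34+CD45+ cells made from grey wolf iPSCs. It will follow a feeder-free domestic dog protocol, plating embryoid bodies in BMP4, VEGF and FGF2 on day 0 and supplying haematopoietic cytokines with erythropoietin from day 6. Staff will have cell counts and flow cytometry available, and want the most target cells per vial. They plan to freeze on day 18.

Why might the vials disappoint?

In dog cultures, CD34+CD45+ cells occur principally on days 6–7 and become undetectable by day 9. The abundant round cells of day 18 are nearly all erythroid.

Must wolf cells behave identically?

No. The timing is unconfirmed beyond that canine system, so an early window is a possibility to test.

What should the staff do?

They should count viable double-positive cells in replicate wells, floating and attached together, on days 5–9 and 18, against isotype controls. They should bank on day 7 unless those counts support another day.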